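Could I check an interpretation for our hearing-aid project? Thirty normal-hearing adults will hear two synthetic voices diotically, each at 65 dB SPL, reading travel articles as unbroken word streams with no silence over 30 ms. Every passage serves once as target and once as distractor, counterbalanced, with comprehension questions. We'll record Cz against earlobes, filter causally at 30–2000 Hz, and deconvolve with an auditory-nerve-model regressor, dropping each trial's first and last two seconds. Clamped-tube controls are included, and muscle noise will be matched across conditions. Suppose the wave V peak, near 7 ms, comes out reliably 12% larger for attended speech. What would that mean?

A peak near 7 ms has the right timing for the rostral brainstem, so the question is whether anything besides attention acting on that pathway could enlarge it. Acoustic differences come first, because wave V is sensitive to level, pitch and masking. Your levels are equal, however, and each passage serves in both roles, so an easily tracked recording contributes to both sides. Diotic delivery also means that turning the head cannot favour the target.

Non-neural signals look similarly unpromising. Transducer pickup has no reason to follow the listening instruction, and the clamped tubes test for it. Earlobe electrodes can catch the postauricular muscle response, but that normally arrives after 10 ms, and your muscle noise is matched. General arousal or middle-ear contraction would act on both simultaneous voices, making a consistent target advantage hard to produce.

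Cortical leakage deserves more thought, since cortical attention effects are large. Causal filtering cannot move a later response backwards to 7 ms, and the 30 Hz cutoff removes much of the slow activity. Speech is correlated with itself over time, but deconvolution largely accounts for that. Removing pauses and trial edges also limits the big onset responses that a nerve model would fit poorly. Any residue should be broad, and would be a poor imitation of growth in a sharp wave V.

What remains is a limit on what the comparison identifies. Attended versus ignored cannot distinguish enhancement of one voice from suppression of the other, and wave V could inherit a change from an earlier relay. Neither possibility undermines a subcortical effect.

I would therefore read the result as you probably do, with fair confidence: selective attention modulates speech encoding at or before the midbrain, presumably through descending pathways. I see no need for another control. Report it as a 12% relative difference in normal-hearing adults, with its usefulness for steering a hearing aid in individual impaired listeners still an open question.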